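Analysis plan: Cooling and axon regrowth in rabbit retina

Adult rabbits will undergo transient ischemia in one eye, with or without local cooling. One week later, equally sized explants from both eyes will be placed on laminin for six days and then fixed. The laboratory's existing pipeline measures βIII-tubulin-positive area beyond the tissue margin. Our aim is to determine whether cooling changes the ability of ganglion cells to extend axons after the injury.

The primary outcome will be the number of GFAP-negative axons crossing a contour 200 µm from the explant margin. Total tubulin area is unsuitable on its own because ischemia promotes outward migration of Müller cells and astrocytes, some of which express βIII-tubulin. If cooling altered that migration, area could change even with identical axon growth.

1. We will stain for βIII-tubulin, GFAP and nuclei and image each explant's whole circumference.
2. An axon will be defined as a thin, continuous fiber positive for tubulin and negative for GFAP. Shape and nuclear staining will not suffice, since slender glial extensions often have no visible nucleus.
3. Overlapping structures will be resolved in confocal sections. GFAP-positive pixels will not be deleted wholesale, as this would lose the most axons where glia are most abundant.
4. An observer unaware of eye and treatment will count crossings, applying the GFAP requirement at the contour itself.
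5. Glial migration will be calculated as GFAP-positive area outside the explant divided by explant area. Double-positive cells will be counted separately and will not be taken as proof of conversion into neurons.
6. About five to eight attached explants will be averaged per retina. Each rabbit's ischemic-minus-fellow-eye difference will then enter the comparison between cooled and uncooled groups.

The supporting evidence is sparse and comes from rats, so we will estimate the glial contribution directly in our rabbit images. Tubulin signal will be assigned to axonal, glial or ambiguous categories. We will test whether any axonal difference persists with ambiguous signal included and excluded, and whether it agrees with the counts.

Total area will be read as axon growth only if glial signal is negligible in every group. For specimens that cannot be co-stained, counts of clearly traceable fibers will be marked provisional. Conclusions will be limited to regrowth in culture.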